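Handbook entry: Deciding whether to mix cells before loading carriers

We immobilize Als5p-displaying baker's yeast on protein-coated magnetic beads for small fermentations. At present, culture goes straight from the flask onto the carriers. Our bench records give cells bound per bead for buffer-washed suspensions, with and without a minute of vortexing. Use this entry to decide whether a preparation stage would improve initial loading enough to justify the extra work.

1. Take the reference sample directly from a culture grown in buffered medium, without centrifuging it. Force activates Als5p, and even one gently resuspended pellet can bind over half again as much. The washed references in our records therefore understate the available gain.
2. Prepare untouched cells (U), cells spun and resuspended in that same medium (S), and cells spun, resuspended and vortexed for one minute at 2,500 rpm (V). Sharing the medium isolates handling from chemistry.
3. Shake 1 mL of each with one bead per ten cells at 170 rpm for a fixed time of ten minutes or less, since longer shaking itself activates cells.
4. Capture the beads, rinse once gently and count bound cells. Run triplicates from at least two cultures, because evidence across strains and spin settings is lacking.
5. Base the decision on V/U, the gain from the whole preparation. V/S omits the pelleting contribution, S/U, and could lead you to reject a worthwhile stage. Confirm the gain at the actual loading time before adopting it.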